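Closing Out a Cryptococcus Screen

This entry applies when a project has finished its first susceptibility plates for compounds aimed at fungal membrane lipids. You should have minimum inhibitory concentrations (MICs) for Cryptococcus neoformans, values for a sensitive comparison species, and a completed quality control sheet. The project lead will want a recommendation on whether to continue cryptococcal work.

The usual practice is to accept a negative from plates grown in air, but this can miss compounds that inhibit Cryptococcus at the CO2 level of tissue. Passing quality controls will not warn you.

1. Seed two dilution plates from one suspension, so that their inocula match. Use RPMI-MOPS at pH 7, avoiding serum and Tween 80 because they contribute fatty acids.
2. **Grow one in 5% CO2 and one in air**, because this comparison exposes the hidden activity. Use breathable seals to admit the gas.
3. Give both 72 hours at 35°C, so that temperature cannot explain a difference.
4. Verify pH and untreated growth before scoring complete inhibition, because CO2 itself slows certain isolates.
5. Divide the air MIC by the CO2 MIC. Require a repeatable fourfold change, since twofold differences are ordinary noise.
6. Recommend continuing if CO2 potency is near that for the comparison species, and deprioritizing if neither plate shows activity.

Few compounds have been examined this way, so run both plates for each candidate and record both values.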